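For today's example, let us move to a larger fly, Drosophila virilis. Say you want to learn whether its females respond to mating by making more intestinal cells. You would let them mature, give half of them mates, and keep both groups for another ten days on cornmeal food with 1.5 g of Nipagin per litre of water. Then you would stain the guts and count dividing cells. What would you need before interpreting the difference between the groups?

You would need a daily record of how the food looked. In the ordinary laboratory Drosophila at one facility, virgin females' vials repeatedly acquire a mucous film despite preservatives. That film probably pushes gut renewal up. Should the same hold for virilis, your controls would run high, and counts alone could conceal a response to mating.

So watch both groups' vials throughout. If they stay clean, keep your food. If you see film, the first thing to try is 3 g of Nipagin per litre of water, alongside your usual recipe, in both groups and with equal solvent. Treat each vial as a replicate. Switch only if film and virgin division both drop while survival, egg laying and division in clean mated vials hold steady. If film lingers or the flies suffer, try fresh ordinary food every day or two and look again.

Yes, at the back? "What makes the film, and would that change what we do?"

Microbes are the best guess, though it might just signal wet food or flies that were already infected. The inspection and the food comparison are useful in each case. Start looking on the first day.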